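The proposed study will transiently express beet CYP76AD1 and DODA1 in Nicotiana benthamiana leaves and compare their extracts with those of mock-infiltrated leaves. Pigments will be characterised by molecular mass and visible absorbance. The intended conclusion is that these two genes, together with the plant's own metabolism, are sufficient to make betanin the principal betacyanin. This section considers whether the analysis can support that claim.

The measurements cannot support the claim, and the expected product must be revised. Without an added glucosyltransferase, this system accumulates a low level of betacyanin that is mainly gomphrenin I, with no more than traces of betanin. Both isomers give m/z 551.1 and a 538 nm maximum, so the original analysis would appear to confirm a false conclusion.

Identity will therefore rest on retention time against authentic betanin and gomphrenin I, with mass and absorbance as support. Standards and extracts will be run together on RP18, using 2–22% acetonitrile in 0.1% formic acid over 20 minutes at 0.6 ml/min. An additional treatment will co-express the 5-O-glucosyltransferase Db5GT to provide leaves that make betanin.

The main two-gene betacyanin is expected to coincide with gomphrenin I and separate from the Db5GT product. An apparent match to betanin will be accepted only after the column is shown to resolve the standards.

The study will name the two-gene product by its matching standard and base its claim of betanin production on the three-gene treatment.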